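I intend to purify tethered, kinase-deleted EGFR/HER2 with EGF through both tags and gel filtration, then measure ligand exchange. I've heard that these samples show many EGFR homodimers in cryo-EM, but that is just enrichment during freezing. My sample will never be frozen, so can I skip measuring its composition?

Keep the measurement. Freezing could enrich homodimers, but that is only a possible explanation for their reaching about half the dimer particles. They may already be abundant in solution. Pass your unfrozen pool over excess HER2-specific resin and blank resin in parallel, then blot the unbound material for both receptors. If EGFR vanishes with HER2 yet passes the blank, proceed. If much remains, size it by gel filtration and quantify the pool's subunit ratio by mass spectrometry. Attribute the exchange rate to the preparation until you have excluded or corrected for homodimer.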